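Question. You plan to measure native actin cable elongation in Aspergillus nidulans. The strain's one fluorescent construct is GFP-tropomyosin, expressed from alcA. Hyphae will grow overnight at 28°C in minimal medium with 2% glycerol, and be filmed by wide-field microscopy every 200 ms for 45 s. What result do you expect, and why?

Model answer. A marker bound to a working structure raises the possibility that it changes what it reports. In fly eyes, for instance, a seemingly harmless signalling reporter can aggravate a partial gene knockdown, possibly by weakening the signal.

To distort cables, however, a marker must be abundant enough to interfere. That happens with alcA-driven Lifeact on glycerol, which stabilises cables and slows elongation about sixfold, and so needs the lower expression given by 2% threonine plus 0.01% glucose.

This strain contains no Lifeact. Its marker is tropomyosin, a normal cable component, and glycerol supplies it at about the native level, so the necessary excess is absent. I would keep the medium as planned, divide length change by elapsed time for cables that stay in focus, and expect growth at roughly 0.6 µm/s to lengths of about 3 µm.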